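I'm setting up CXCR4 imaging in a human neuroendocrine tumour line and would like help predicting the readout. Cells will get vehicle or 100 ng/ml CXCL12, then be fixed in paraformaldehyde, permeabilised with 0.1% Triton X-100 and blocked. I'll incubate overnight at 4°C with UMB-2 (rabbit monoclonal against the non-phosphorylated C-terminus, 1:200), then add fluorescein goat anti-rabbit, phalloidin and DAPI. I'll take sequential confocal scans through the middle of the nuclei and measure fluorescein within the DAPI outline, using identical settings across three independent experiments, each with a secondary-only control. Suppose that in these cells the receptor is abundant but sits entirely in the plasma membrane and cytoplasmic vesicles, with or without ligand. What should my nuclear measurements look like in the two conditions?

Let's draw the cell with receptor on its surface and in vesicles, then put our optical section through the nucleus. Triton lets UMB-2 reach the cytoplasmic tail, so vehicle cells should show a bright rim and puncta around a dark nucleus.

Could that surrounding signal spill into our DAPI outline? A confocal section is roughly a micrometre thick, while these nuclei are typically several micrometres deep. Vesicles touching the edge or sitting in nuclear folds may add a little, but substantial contamination would need very flat nuclei or an open pinhole. We can keep the pinhole near one Airy unit and draw the outline slightly inside the edge.

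Next we add CXCL12. The receptor internalises, but its tail also becomes phosphorylated, which blocks UMB-2 binding. We may therefore see much weaker membrane and vesicle staining without any loss of receptor. That matters for interpreting whole-cell brightness, but it cannot create a nuclear signal and would only reduce any small spillover.

So we should expect nuclear fluorescein to be low in both conditions, near the secondary-only value and far below the membrane signal in vehicle cells, with no meaningful rise after CXCL12. It may sit slightly above that control because of stray light and background binding of the primary antibody, and it may dip slightly with ligand. We should not read such a dip as nuclear export. If we also want to see the phosphorylated receptor, we can treat parallel fixed cells with lambda phosphatase before staining.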